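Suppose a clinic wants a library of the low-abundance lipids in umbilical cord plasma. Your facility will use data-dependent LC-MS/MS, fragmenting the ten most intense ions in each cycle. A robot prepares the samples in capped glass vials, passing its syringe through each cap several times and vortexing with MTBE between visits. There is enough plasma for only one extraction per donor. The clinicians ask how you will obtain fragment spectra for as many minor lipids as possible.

You may want to begin with the acquisition settings, but first ask what will compete for those ten slots. With an ordinary PTFE/silicone septum, the needle breaks up the protective film and the swirling ether leaches the silicone underneath. The instrument then spends scans on intense polysiloxanes. An exclusion list can save some scans, but it cannot restore a lipid signal suppressed in the source.

So remove the silicone by capping the extraction vials with unbacked PTFE discs. Expect the contaminant peaks to shrink by about two orders of magnitude, against about one with a red rubber backing. Pierce the discs with a conical side-port needle, since a blunt tip can cut out plugs. They will not close again, so add labeled standards beforehand, chill the queue to about 4°C and keep it moving.

Before using any donor's plasma, send blanks through the whole robot program and look for peaks repeating every 74.019 Da. Then tune acquisition on spare plasma. A cleaner background does not establish how many extra lipids you will identify, so count those yourselves.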